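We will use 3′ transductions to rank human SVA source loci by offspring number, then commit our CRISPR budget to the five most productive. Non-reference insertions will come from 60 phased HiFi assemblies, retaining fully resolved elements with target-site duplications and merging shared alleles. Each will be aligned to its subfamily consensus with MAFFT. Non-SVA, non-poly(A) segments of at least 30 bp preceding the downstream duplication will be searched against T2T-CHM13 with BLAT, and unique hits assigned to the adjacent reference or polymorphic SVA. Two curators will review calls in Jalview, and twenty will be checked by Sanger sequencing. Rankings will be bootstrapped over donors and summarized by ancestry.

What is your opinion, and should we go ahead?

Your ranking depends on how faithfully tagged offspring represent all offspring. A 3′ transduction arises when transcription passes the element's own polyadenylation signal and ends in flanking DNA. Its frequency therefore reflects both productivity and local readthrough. That limits any ranking based on tags, but it makes it all the more important to count the tags that exist. Would your filters lose them evenly across sources? Probably not, because siblings carry the same flank and will tend to pass or fail together. If some of a source's tagged offspring are already in CHM13, its tag will hit both the origin and those copies. The unique-hit rule then discards the family, and productive sources are the likeliest to have such copies.

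The 30 bp floor poses a similar risk. It reflects what BLAT can place, and nothing requires a transduction to be that long. A source whose transcripts end just past its tail would pass on little more than its own target-site duplication and could score zero. Curation, Sanger sequencing and bootstrapping of accepted calls would expose neither loss.

I would revise the calling before committing the budget. First, keep extra sequence of any length and compare short segments with the immediate flanks of candidate parents, narrowed by subfamily and shared variants, using unrelated flanks to gauge chance matches. Second, inspect multiple hits and set aside those followed by a poly(A) tail or enclosed with an SVA in one duplication pair, since they are probably siblings. Then rank with and without the short calls and choose your five.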